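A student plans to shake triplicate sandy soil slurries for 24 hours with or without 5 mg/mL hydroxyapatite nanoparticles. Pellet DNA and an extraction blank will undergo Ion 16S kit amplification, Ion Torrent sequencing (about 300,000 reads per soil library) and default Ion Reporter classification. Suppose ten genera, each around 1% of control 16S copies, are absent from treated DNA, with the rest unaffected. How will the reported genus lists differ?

Start with the DNA in the slurry. Cells and particles go into the pellet, some free DNA leaves with the supernatant, and hydroxyapatite can bind DNA released during lysis. That could matter when explaining why a genus vanished, but your supposition already fixes what reaches the tube: ten genera are missing and the rest are unaffected. The blank will help identify anything added by reagents.

Next, those templates become amplicons. The kit targets several variable regions, so a primer mismatch in one seldom hides a genus altogether, although it can shift its share.

Could sequencing then be too shallow? A genus at 1% should contribute roughly 3,000 of 300,000 reads. These are divided among regions and sequence variants, and some are discarded as short or too rarely repeated. Even a tenfold loss leaves about 300, against a default abundance cutoff of around ten copies of a sequence. Depth is therefore unlikely to hide these ten in the controls or to mimic their consistent loss. It matters for much rarer genera, which will flicker around the cutoff in both groups.

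Finally, surviving reads need a name. Soil organisms poorly represented in the reference databases, or indistinguishable from relatives, may be reported only at family level or left unassigned. This could shorten the list of named losses, but it applies equally to both groups and does not reverse the difference.

You should therefore expect the treated lists to lack the affected genera, with each one the software can name appearing clearly in the controls and being absent, or at trace carryover levels, after treatment. That means up to ten consistent losses, with any unnamed ones showing as reduced higher-level or unassigned counts. The other well-represented genera will remain on both lists, their shares rising by about 11% of their previous values because a tenth of the template has gone. Scattered differences among the rarest entries should not be read as treatment effects.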